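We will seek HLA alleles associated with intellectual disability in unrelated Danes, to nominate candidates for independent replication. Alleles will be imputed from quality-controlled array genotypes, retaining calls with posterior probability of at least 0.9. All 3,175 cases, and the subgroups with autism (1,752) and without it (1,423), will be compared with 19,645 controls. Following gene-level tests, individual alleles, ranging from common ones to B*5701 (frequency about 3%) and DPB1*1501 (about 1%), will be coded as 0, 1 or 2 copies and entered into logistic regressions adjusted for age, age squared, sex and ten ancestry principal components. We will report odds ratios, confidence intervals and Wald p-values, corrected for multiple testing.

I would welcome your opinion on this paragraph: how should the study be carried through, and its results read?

Let's imagine that a candidate fails replication despite clean quality checks, and work backwards. Could the Wald approximation have failed unnoticed? In our smallest group, 1,423 people carry 2,846 chromosomes, so we expect about 28 copies of DPB1*1501 against 393 in controls, and about 85 of B*5701. Serious trouble comes with a handful of copies. Even after some filtering we should be clear of that, although extreme-tail p-values will be approximate. A Firth fit is a simple fallback if any count proves very low.

Could confident imputation errors have fooled us? They would need to differ between cases and controls, which is unlikely with comparably genotyped Danes and a European reference. Errors shared by both groups mostly weaken associations.

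We can therefore proceed as planned, showing carrier counts and correcting across the alleles and three comparisons. We read the odds ratios, intervals and corrected p-values at face value, and nominate surviving alleles for replication, where selected effects may shrink. Each may mark a linked haplotype without being causal. The comparisons share controls, so they don't replicate one another, and significance in only one subgroup doesn't establish a difference between them.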